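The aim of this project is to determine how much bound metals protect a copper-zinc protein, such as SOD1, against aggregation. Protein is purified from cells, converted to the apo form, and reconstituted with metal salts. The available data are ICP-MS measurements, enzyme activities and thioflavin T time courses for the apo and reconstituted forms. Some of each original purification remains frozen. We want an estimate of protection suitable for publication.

Copper can irreversibly oxidize free cysteines during reconstitution while still yielding full metal content and activity. Such protein may fail to aggregate even where protein metalated in cells does, so the existing data could exaggerate protection. Attribution will depend chiefly on steps 2 and 4.

1. We will use the frozen, as-isolated protein as a reference that bypasses reconstitution. We will measure its metals, since copper sites are often underfilled.

2. We will count thiols in as-isolated, apo and reconstituted samples. Protein at 0.5 mg/ml will react with 3 mM freshly dissolved 5 kDa maleimide-PEG in 1% SDS, at pH 7 and 37 °C, for three hours before SDS-PAGE. Each labeled cysteine moves the band upward. Buried residues may label incompletely, so the as-isolated pattern will be the benchmark. A variant lacking free cysteines will be the negative control.

3. If labeling falls, we will examine intact masses for added oxygen (+32 or +48 Da). We will also reduce the protein, remove the reductant, and test whether labeling recovers.

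4. We will challenge reconstituted protein under conditions that aggregate the reference. For SOD1, this means shaking with a Teflon bead at 37 °C, either at pH 3 with 1 M guanidine or at pH 7 with 0.1 M TCEP. Runs will extend well beyond the expected lag of roughly 10 to 35 hours. We will also remove the metals again to see whether aggregation returns.

5. We will attribute inhibition to binding if thiols are preserved and inhibition reverses. Otherwise, our estimate will compare as-isolated with apo-protein and state actual occupancy.

Interim reports will describe flat traces as showing no fluorescence increase during the period tested, with binding and modification not yet distinguished. Metals probably do protect. Thiol loss alone would not prove that oxidation blocks aggregation, since reconstitution can also raise copper content and some variants without free cysteines still aggregate.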